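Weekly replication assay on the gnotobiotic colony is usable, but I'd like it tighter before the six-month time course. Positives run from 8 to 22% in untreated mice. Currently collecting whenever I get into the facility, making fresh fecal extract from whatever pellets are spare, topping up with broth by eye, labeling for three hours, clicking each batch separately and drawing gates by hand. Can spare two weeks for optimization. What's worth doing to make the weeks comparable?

Standardize collection time and medium first, since feeding rhythms, variable extract and broth added by eye are your likeliest sources of spread.

1. Collect at a fixed time after lights-on, and get pellets into reduced medium within 15 minutes.
2. Make one pooled extract for all six months, filter it and freeze single-use aliquots at -80°C. Reserve one broth lot.
3. Weigh pellets and pipette fixed proportions, starting around 1:100 in 50:50 extract and broth such as BHI, reduced overnight. Dilute extract alone supports little labeling, so skimping on broth can lower your positives. Your colony may need a different ratio, so compare 25, 50, 75 and 100% broth and keep the least that labels about as well as pure broth.
4. Hold label concentration, temperature and timing constant. Three hours may let growth in the tube dominate, but shorter pulses weaken labeling, so compare one, two and three, and keep the shortest with clear separation.
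5. Freeze aliquots of one large labeled, fixed sample and click one with every batch, using fresh ascorbate and equal cell numbers.
6. Use saved cytometer settings checked with beads, and set the gate by rule, such as 0.1% positive in a clicked, unlabeled control.

Spend week one making stocks and testing broth ratio and labeling time. In week two, run the same four or five mice in duplicate on three days. If the reference moves, look at staining or the cytometer. If only duplicates disagree, look at homogenization and incubation. If both hold, the remaining spread is probably largely biological, so give each mouse two or three baselines.

Before starting, regate your old files by the same rule, which may tighten them for free.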